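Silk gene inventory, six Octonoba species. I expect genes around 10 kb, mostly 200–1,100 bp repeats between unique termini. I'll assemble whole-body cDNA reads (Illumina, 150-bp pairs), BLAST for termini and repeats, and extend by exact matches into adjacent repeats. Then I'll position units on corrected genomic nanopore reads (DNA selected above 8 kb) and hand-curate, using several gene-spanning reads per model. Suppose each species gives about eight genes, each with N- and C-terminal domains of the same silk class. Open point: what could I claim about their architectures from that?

Reads of 150 bp cannot bridge repeats of 200–1,100 bp, so short-read assembly alone could collapse arrays or join the start of one gene to the end of a related one. Matching terminal classes wouldn't exclude that, since two paralogues can belong to the same class.

However, the final models rest on nanopore reads spanning each gene. Each read comes from one DNA molecule and physically links both unique termini through the intervening repeats. A false join would conflict with those reads during curation, and several independent molecules are very unlikely to share the same artefact. Genes of around 10 kb are well within reach of this library, and residual base errors won't obscure units hundreds of bases long.

I could therefore claim that each species has about eight recovered silk genes whose terminal pairings are real, with N- and C-terminal domains of the same class flanking a repetitive core. I could also report each gene's length and the number and order of its repeat units, and compare those architectures across the six species.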